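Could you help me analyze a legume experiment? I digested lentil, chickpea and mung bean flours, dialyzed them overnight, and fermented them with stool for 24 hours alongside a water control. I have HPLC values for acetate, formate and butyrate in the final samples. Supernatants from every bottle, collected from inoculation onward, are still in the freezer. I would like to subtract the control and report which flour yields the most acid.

Food digests can retain organic acids even after extensive dialysis, and your water control cannot account for them. An acid that finishes above the control may have started higher still and been consumed.

Before ranking the flours, run the supernatants frozen at inoculation. For each acid in each bottle, calculate ΔC = C(24 h) − C(0), then compare flours using ΔC(flour) − ΔC(control). Each legume needs its own baseline, however similar the flours seem. Report the starting concentrations and replicate uncertainty, and describe the changes as net production or net loss.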